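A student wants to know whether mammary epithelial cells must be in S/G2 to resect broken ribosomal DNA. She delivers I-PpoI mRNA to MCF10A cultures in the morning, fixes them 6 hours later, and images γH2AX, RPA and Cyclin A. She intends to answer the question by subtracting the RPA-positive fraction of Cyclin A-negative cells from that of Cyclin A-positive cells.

The telling detail is the 6 hours spent with a nuclease that can recut every correctly repaired site. Waiting extends the damage as well as the response.

Let S(t) and G(t) be RPA-positive damaged cells divided by all damaged cells, in S/G2 and G1 respectively. Her measure is D(t) = S(t) − G(t).

Through 2 hours, S rises while G stays near background, so D approximately equals S. From about 4 hours, G rises too. As G approaches S, D approaches zero. Thus a small D(6) fits both stage independence and strong early dependence, and only early sampling separates them.

She should therefore measure both fractions at 0, 1, 2, 4 and 6 hours, scoring RPA in and beside nucleoli against inactive nuclease and verifying CtIP dependence. Because these timings may shift in MCF10A, her primary D belongs at the first time with comparable γH2AX in both groups and S above background, probably 1–2 hours.

A later rise in G should be reported separately. Break persistence could cause it, but intrinsically slow resection would give the same curve.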